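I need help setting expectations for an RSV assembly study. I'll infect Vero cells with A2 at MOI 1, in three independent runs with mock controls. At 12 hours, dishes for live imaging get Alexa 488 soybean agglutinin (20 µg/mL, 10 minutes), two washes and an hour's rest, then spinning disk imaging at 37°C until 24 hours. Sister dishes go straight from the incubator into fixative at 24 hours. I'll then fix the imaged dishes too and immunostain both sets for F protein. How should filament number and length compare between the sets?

The first thing I'd consider is the lectin itself. Soybean agglutinin binds GalNAc-containing sugars, which are present on the heavily O-glycosylated G protein, and because it is multivalent it could crosslink G and hinder its incorporation into filaments or the release of virus. To change your counts, though, it would have to obstruct a large share of assembly for twelve hours. You are giving one ten-minute pulse and washing out the free lectin, while the cells go on making plenty of unlabelled G. Filament formation also depends mainly on F, M and the associated internal proteins, and can proceed without G. Most RSV stays cell-associated anyway, so a modest change in release would do little to the number you see. I'd expect any lectin effect to be small.

The other difference is the handling and time on the microscope. Washes can disturb fragile filaments, but yours come at 12 hours, before most of the filaments present at 24 hours have formed. Prolonged 488 nm illumination, evaporation or pH drift could suppress assembly if severe enough to stress the cells. With a spinning disk at modest exposure and a humidified, properly buffered chamber at 37°C, that is unlikely. Comparing illuminated and unilluminated fields in the same dish will give you a check on light damage at no extra cost.

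I'd expect filament number per infected cell and filament length to be about the same in the two sets, with abundant F-positive filaments, typically a few micrometres long, and none in the mocks. Fix both sets the same way while still warm, and make the comparison in the F channel, since filaments built from G made after the pulse may carry little lectin. Dim or lectin-negative filaments in the imaged dishes would not by themselves indicate disturbed assembly.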